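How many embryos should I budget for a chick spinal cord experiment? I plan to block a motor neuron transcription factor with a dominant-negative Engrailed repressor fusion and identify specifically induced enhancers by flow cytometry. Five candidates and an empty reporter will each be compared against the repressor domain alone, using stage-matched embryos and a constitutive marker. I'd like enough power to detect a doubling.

Developmental age would ordinarily be my first concern, but your embryos are matched.

Your power calculation assumes that an unresponsive readout has a fold change of one. If an intervention shifts readouts generally, that assumption fails, and added replication just makes the shared shift more significant. With your fusion, a well-powered doubling might therefore put ordinary enhancers on your list of specific responders.

In chick retina, a Onecut1-Engrailed fusion can raise an unrelated enhancer about 2- to 4-fold over the repressor alone without this showing in an empty reporter. Increased differentiation is one possible explanation. For your fusion and tissue this is only a suspicion, but it should be checked before you fix the numbers.

Budget for an additional reporter in the same backbone, driven by an enhancer from an unrelated spinal cell type that your factor doesn't specifically control. It must give countable signal and receive both effectors. Begin with about four embryos per reporter and effector in each of two experiments, which makes 112 for seven reporters, before induced and repressed controls. Use the observed variation to plan any larger study around the candidate's fold change divided by the reference's. A specific hit must rise significantly and have that ratio clearly above 1 in both experiments.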